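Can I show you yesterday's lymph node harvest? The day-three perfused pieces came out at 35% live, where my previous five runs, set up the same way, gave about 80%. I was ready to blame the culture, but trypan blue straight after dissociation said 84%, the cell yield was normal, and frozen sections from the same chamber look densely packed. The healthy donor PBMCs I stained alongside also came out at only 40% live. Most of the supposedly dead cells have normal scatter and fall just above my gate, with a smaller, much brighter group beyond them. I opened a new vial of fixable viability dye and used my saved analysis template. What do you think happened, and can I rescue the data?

Your culture is probably fine, and the data are very likely recoverable. I think the new vial stained more brightly and pushed live cells over your saved gate. Live cells bind a little of these dyes on their surface, so the group just above the gate should be alive, and the much brighter group is the dead one. The PBMCs point to a shared staining or measurement problem, and your trypan count and sections agree.

Fresh dye is often more reactive than an old vial that has taken up moisture, but check the reconstitution volume and dilution too. Less protein in the staining buffer or fewer cells per tube can also brighten staining. The other candidate is a changed detector setting or compensation. Compare unstained cells and bead QC with an earlier run: if those moved too, look at the instrument.

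To rescue the files, plot the dye against forward scatter on a biexponential scale and move the gate into the valley below the brightest population. Set it on the PBMCs, which should return to their usual viability, then check that it fits the node sample, where I'd expect roughly 80%. Confirm that the recovered cells have clean CD3 and CD19 staining, and inspect neighboring channels for spillover, recalculating compensation with a new-vial control at the same settings if needed. Keep both analyses and record why the gate moved.

If the populations overlap too much to separate, report the trypan viability, labeled as such, and treat that run's phenotyping cautiously, especially for rare subsets.

Before the next harvest, titrate the new vial over four or five twofold dilutions on a mixture of live and heat-killed PBMCs in protein-free PBS. Include the old vial if any remains, as that tests the explanation directly. Freeze single-use aliquots with desiccant, and run the same live and dead mixture each time to place the gate.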